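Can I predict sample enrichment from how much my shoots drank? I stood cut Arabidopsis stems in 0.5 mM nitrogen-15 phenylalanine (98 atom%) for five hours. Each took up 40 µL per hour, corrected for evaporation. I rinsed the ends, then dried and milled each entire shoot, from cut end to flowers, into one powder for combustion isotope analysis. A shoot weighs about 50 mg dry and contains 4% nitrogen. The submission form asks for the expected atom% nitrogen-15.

A hasty correction for poor label movement up the stem would make your predicted excess far too small. Your uptake calculation is the right one.

Such a correction matters when someone wants the free labeled phenylalanine in an upper segment. The lignifying base appears to capture and consume the incoming compound, leaving concentrations some twenty to thirty times lower above it. But you milled the entire shoot and will measure all its nitrogen. The base is in your powder, and combustion counts the label whether it remains in phenylalanine or has passed into other compounds. You can proceed with a normal mass balance.

1. Calculate the absorbed volume. Five hours at 40 µL per hour gives 200 µL.
2. Convert this to tracer. Since 0.5 mM is 0.5 nmol/µL, the shoot received 100 nmol of phenylalanine. With one nitrogen per molecule at 98 atom%, that is about 0.098 µmol of excess nitrogen-15.
3. Calculate total nitrogen. Four percent of 50 mg is 2 mg, or about 143 µmol.
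4. Divide tracer by total nitrogen. The result is 100 × 0.098 / 143, or about 0.07 atom% excess.
5. Add natural abundance, about 0.37 atom%, and write approximately 0.44 atom% on the form.
6. Repeat the arithmetic with each shoot's own uptake and mass to give the facility a range.
7. Mix each powder thoroughly before weighing out the amount the facility requests. Include shoots given unlabeled solution to establish your actual baseline, and keep them apart from the enriched material during preparation.

When the results arrive, multiply each measured excess atom fraction by that shoot's total nitrogen and compare it with the tracer absorbed. If recovery is poor, check the evaporation correction, losses during handling and the uniformity of the powder.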